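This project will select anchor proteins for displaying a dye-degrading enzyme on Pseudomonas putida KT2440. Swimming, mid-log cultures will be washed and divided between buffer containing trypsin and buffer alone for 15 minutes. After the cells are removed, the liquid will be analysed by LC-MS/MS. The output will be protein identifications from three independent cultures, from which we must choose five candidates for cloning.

Protease treatment can alter the release or recovery of proteins that have no anchor at all. The soluble flagellar regulator FlgM, for example, can be readily detected after trypsin exposure yet missing from a fully digested control. Subtracting the buffer list would therefore risk nominating secreted proteins, which could carry our enzyme off into the medium.

Both supernatants will receive fresh trypsin for about 20 hours, making incomplete digestion an unlikely reason for any absence. Before the arms are compared, every identification will be classed as surface-anchored, secreted or cytoplasmic using annotation and published localisation. This classification governs selection. Secreted proteins confined to the treated arm will be reported as showing protease-dependent recovery and excluded from cloning. Candidates must have independent evidence of anchoring.

Lysis will be assessed in each arm from ribosomal proteins and elongation factor Tu, and we will note whether the secreted hits track them.

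Support for this pattern is thin, and applying it to Pseudomonas is an extrapolation. We will test it by tabulating known exported proteins by culture and arm.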